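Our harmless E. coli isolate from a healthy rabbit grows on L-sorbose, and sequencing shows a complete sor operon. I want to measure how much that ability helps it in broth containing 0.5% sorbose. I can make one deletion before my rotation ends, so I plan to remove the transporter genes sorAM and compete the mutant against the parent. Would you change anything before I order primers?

Delete the reductase gene sorE in frame instead. Cells lacking sorAM can keep growing on sorbose, probably through other phosphotransferase systems, which would hide the benefit. The evidence across strains is thin, so test washed cells on sorbose alone for 72 hours with parent and no-carbon controls.

Sorbose may inhibit a sorE mutant, so separately divide its growth-curve area in broth with sorbose by its area without. If this falls reliably below one, try less sorbose. Should inhibition persist, report the competition as measuring lost nutrition plus sugar sensitivity.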